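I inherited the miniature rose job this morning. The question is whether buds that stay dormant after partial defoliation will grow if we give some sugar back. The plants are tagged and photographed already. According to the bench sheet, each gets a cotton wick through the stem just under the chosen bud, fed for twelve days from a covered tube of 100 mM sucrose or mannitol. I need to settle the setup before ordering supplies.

Will cotton carry this dose? Wicks become unreliable at about 300 mM sugar and above, where crystals can form along the fibers despite covering. At that strength I would feed through a cut leaf rachis instead. But my tubes hold 100 mM, comfortably inside the wick's working range of up to 200 mM, so the sheet can stand. I'll thread each wick through a 0.5 mm hole about 5 mm below the node, fit the mannitol plants identically, and glance at the cotton whenever I refill. I'm ordering the wicks today.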